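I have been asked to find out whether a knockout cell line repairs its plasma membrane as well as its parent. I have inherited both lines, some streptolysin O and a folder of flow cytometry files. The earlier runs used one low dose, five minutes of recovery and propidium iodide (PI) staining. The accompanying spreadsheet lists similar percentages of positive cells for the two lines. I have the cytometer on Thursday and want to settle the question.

These numbers come from dye entering cells whose membranes are still open. A wide-open cell turns bright, but a nearly sealed one admits only a little PI. If the spreadsheet used a gate in the valley between peaks, it counted those cells as repaired. A gentle wound and five minutes of recovery could also let a slow knockout catch up. So I need a tighter gate, less time and more doses.

I will bind toxin on ice for five minutes at 50–300 ng/ml, adjusting for our batch, with no-toxin and calcium-free tubes for each line. Repair gets one to two minutes at 37 °C with calcium, and a parallel set gets five to separate delay from lasting failure. Then everything returns to ice before five minutes in PI. Adding dye earlier would label cells that go on to reseal.

The gate needs the most care. I will check both baselines, put it at the 99th percentile of the no-toxin negative peak, leaving out dead cells, and keep it there for all doses. My percentage incompletely resealed is 100 × (P − P₀)/(100 − P₀), with P and P₀ the percentages above the gate with and without toxin. I will overlay histograms, note any movement of the dim median, and list intermediate and bright cells separately, defining bright from the calcium-free peak.

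I should look hardest where the parent mostly reseals but is starting to fail. Unequal wounding could fool me, so the lines must be similarly permeabilized without calcium, including at a nonsaturating dose.

The support for this is narrow, and other labs' findings are mixed. I will therefore score my files with both gates and image attached cells. If repair proves all-or-none, with an unmoved dim peak, the valley gate was adequate.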